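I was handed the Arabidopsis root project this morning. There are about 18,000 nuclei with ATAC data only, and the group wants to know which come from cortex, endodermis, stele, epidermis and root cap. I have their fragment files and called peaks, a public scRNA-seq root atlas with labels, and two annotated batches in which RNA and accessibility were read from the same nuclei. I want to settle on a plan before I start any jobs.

My instinct is to use the peaks, since the paired nuclei can translate between any two feature sets and I would keep the distal sites. But an individual nucleus will show nothing at most peaks. Adding up accessibility per gene may well gain me more in stability than it costs in detail. I'll therefore begin with gene activity, while still using the paired nuclei as a bridge.

That matrix deserves most of my care. I'll take the gene body plus 2 kb upstream, with one annotation and one normalization for paired and unpaired nuclei. In this compact genome the window will often overlap a neighbour, so a shorter one is worth trying too.

The transfer then takes two partial least squares fits. My five types give five columns in Y, holding +1 where an atlas cell belongs and −1 where it doesn't. I'll fit Y ≈ X_ref B on normalized RNA, trying five components first and adjusting by cross-validation. Rescaling X_bridge B gives the paired nuclei their scores, S, which I'll leave as graded values. The second fit is S ≈ Z_bridge C, with Z holding gene activity. Each unknown nucleus gets whichever type leads in the rescaled Z_query C. Should I cluster those scores, I'll clip negatives to zero beforehand.

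I can't assume the benefit carries over to plants, and the sparsity explanation is itself unproven. So I'll collapse all annotations to my five categories, bridge with the first batch, predict the second from its ATAC, and then swap. For peaks and for each window and normalization, I'll average the five misclassification rates and keep the lowest.

If we later sequence much deeper, or pursue states defined mostly by distal elements, I'll give peaks another try. Any question about a particular element will need them anyway.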